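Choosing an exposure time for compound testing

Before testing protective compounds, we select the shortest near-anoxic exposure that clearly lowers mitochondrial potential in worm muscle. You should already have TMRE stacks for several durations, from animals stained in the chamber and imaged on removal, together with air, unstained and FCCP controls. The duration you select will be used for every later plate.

1. Subtract the unstained background from unsaturated, focused slices. Avoid measuring projections, because they overweight bright objects.
2. Mask mitochondria loosely, so that depolarized ones stay in.
3. Identify small, round spots brighter than their surroundings, with one set of parameters matched to blinded hand scoring. TMRE stains the protein aggregates that hypoxia induces, including in wild type. Left in, they can hide an early decline and make you choose too long an exposure.
4. Pad each spot by one resolution width and erase it from the mask, because its light spreads.
5. Plot each worm's residual median against duration, scaled to same-day air controls. Medians tolerate a few overlooked spots.
6. Plot spot counts and erased area separately, since they track a different process.
7. Check that air controls lose little area, FCCP collapses the residual signal, and detections match an aggregate reporter. The correction is provisional and can mistake polarized fragments for aggregates.
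8. Choose the earliest decline that holds across detection settings, and record whether exclusion changed your choice.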